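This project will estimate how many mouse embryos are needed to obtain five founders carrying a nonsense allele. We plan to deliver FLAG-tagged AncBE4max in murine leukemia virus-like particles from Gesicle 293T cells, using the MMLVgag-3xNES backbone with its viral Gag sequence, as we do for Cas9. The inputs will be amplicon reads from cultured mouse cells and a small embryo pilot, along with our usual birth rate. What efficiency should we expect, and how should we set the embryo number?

Editor supply will be settled before any efficiency enters the calculation. We will clone the fusion with human-codon-optimized Gag alongside the native version, keeping the Gag-Pol helper unchanged. Native Gag coding limits the supply of this editor in these producers, so borrowing the Cas9 efficiency is unsafe, and a native-only pilot could understate what the enzyme can do.

Independent preparations will be assayed by FLAG and p30 ELISA, then compared in mouse cells at several sites and nonsaturating doses. We expect recoding to give roughly twice the editor content and higher editing in culture, with a severalfold gain as the best case.

That gain will not be extrapolated to embryos, where editing can stay low even with recoded particles. The better preparation will go into the embryo pilot to estimate f, the fraction with a usable edit. With b live pups per treated embryo, the expected requirement is N = 5/(f × b), reported across the confidence interval for f.

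We will proceed if N is practical at the lower bound of f, and otherwise pilot another delivery route.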